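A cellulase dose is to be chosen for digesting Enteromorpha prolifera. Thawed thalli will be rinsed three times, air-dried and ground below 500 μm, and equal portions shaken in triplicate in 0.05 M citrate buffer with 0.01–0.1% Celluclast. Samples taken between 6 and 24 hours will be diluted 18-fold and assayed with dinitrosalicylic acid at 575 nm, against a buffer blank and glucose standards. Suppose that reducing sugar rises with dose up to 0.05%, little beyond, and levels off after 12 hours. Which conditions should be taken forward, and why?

The aim is to find the lowest dose and shortest time that give nearly the maximum sugar release. Dinitrosalicylic acid detects reducing sugars whatever their origin, and a buffer blank contains no seaweed, so any sugar leached by the citrate alone will be counted too. Could that alter the choice?

It should be a small contribution. Three rinses of thawed tissue remove much of the free sugar, and a mild citrate buffer at cellulase working temperatures barely hydrolyses polysaccharides. It may dissolve some ulvan, but long chains have few reducing ends. More decisively, every flask holds the same amount of the same powder in the same buffer, so at any sampling time leaching adds the same amount at every dose. That would raise the whole curve without creating the rise with dose or moving the point where it flattens. Nor is continuing leaching obscuring the time course, since total sugar stops rising after 12 hours.

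The dose response therefore reflects the enzyme. Below 0.05%, adding Celluclast still releases more sugar, whereas doubling it to 0.1% gains little, consistent with the accessible substrate being largely used up. Extending digestion from 12 to 24 hours likewise doubles the time for almost no return.

The conditions to take forward are 0.05% Celluclast for 12 hours in 0.05 M citrate buffer, with the same seaweed loading, temperature and shaking.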